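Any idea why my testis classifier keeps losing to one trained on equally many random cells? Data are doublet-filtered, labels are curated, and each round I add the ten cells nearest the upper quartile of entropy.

Your selection rule is the most likely culprit. Picking around the upper quartile of entropy tends to do worse than random, probably because you keep adding similar, fairly well predicted cells and never reach the hardest ones. Random picking at least covers the population broadly and spends a quarter of its labels above your band. With filtered data and curated labels, there is little reason to avoid the top, and you can reject any suspicious cells individually.

Rerun with the ten highest-entropy cells, alongside your current rule and random picking, using the same starting labels and test set over five to ten seeds. If the gap closes, you have your answer. Otherwise, tabulate the picks and recall by cell type, and look for these patterns:

- If picks pile up at one transition, such as spermatocyte to round spermatid, the batches are redundant. Cluster the most uncertain few hundred cells into ten groups and take one from each.
- If Sertoli, Leydig or other scarce types barely appear, the model may be confidently mislabeling them. Seed with two or three cells per type and keep 20% of picks random.
- If you lose only on overall accuracy, random sampling may simply match the test proportions better. Compare balanced accuracy too.

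Because spermatogenesis is continuous, some boundaries between adjacent stages are arbitrary, and extra labels won't resolve them. If the errors concentrate there, merge those stages. Should random still win, sampling evenly across clusters is a reasonable fallback.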